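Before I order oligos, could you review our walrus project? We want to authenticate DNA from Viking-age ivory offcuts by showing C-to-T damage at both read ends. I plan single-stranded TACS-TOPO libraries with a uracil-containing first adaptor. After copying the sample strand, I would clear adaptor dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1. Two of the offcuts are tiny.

Change the order. In ancient TACS-TOPO libraries, that cleanup scheme erases the 3′ C-to-T signal despite the earlier copying. Yield, mapping rate and 5′ damage all look normal, so you could end up doubting authentic walrus DNA.

Have the uracil near the first adaptor's 5′ end replaced with a dSpacer, a stable residue without a base, and leave out both UDG and APE 1. Damage then shows at both ends. More dimers get through at very low input, so run the libraries from your two tiny offcuts on a gel before pooling.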